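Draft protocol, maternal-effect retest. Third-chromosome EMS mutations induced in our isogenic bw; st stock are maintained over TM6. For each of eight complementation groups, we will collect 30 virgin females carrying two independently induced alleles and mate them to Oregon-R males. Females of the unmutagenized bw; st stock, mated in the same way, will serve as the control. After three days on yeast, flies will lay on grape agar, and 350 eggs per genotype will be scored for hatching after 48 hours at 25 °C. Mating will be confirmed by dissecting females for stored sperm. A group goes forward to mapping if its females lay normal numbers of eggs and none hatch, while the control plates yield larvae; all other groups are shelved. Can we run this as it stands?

Let's start with whether a group could pass for the wrong reason. EMS chromosomes carry extra mutations, but combining independently induced alleles leaves those hits heterozygous unless both happen to affect the same gene. Anything already in the parental stock is shared with the bw; st control. That inbred control might hatch rather poorly, which would complicate measuring a modest reduction, but we only need it to yield larvae for comparison with complete failure.

Unmated females lay eggs that never hatch, and the sperm dissections cover that. Stored sperm does not prove fertilization, but a maternal defect in fertilization would still be a real, mappable phenotype. Oregon-R fathers give every embryo a wild-type allele, so we exclude ordinary recessive zygotic lethality. We would also miss paternally rescuable defects, which is appropriate if we want strict maternal effects.

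Scoring too early would count slow embryos as dead, while scoring very late would let the plates deteriorate. Hatching takes about a day at 25 °C, so 48 hours gives ample margin, and empty eggshells remain after larvae wander. Three days on yeast should likewise give good laying well before the females age.

The egg count also pulls both ways. With very few eggs, a fertile group could score zero by chance. With very many, even a strong mutant may produce an escaper. At 350, chance zeros from normally fertile females are negligible, but a group with an illustrative true hatch rate of 0.5% would score zero only about 17% of the time. One misclassified TM6 female could also spoil a zero. Nothing tells us that these alleles leak, and demanding complete penetrance makes mapping easier, so the criterion is reasonable. We just should not let a stray larva settle a group's fate.

Yes, we can run the crosses and scoring as written, and I am confident that a pass will identify a group worth mapping. If a group yields only a handful of larvae while the control hatches well, we should repeat it with freshly sorted females before shelving it.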